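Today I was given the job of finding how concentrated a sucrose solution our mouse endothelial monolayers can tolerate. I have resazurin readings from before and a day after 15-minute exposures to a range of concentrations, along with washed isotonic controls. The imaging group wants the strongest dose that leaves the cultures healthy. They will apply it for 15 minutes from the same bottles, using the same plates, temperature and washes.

Most people would read the dose straight off the sucrose curve, and here I agree. I would need a matched NaCl series if I were deriving a general shrinkage limit, because sucrose can hurt attached endothelium more at equal nominal osmolality. Findings on that are mixed, so anyone transferring a limit should compare both. But the imaging group will repeat exactly the exposure tested, so any sugar-specific harm is already counted. I'll divide each after-to-before ratio by the control ratio and recommend the highest dose before yield declines.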